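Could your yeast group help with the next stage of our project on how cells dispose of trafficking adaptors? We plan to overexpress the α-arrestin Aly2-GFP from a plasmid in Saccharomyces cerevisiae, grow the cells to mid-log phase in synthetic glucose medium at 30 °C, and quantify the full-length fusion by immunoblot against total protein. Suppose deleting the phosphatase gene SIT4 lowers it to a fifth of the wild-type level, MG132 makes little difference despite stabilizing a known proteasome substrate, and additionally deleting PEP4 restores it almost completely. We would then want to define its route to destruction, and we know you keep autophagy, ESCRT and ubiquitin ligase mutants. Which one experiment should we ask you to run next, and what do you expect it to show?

Reversing a fivefold drop by deleting PEP4 would show that the loss needs vacuolar protease function. Before choosing a trafficking mutant, I want to know where the recovered four fifths would be sitting.

If Pep4 only acts at the end of a delivery route, removing it should leave that material trapped inside the vacuole. If the material is in the cytoplasm, something earlier has changed, because a luminal protease cannot reach it there.

Is an earlier change plausible? Aly2 is a soluble adaptor controlled by phosphorylation, Sit4 works downstream of TORC1, and TORC1 senses nutrients at the vacuolar surface. Losing proteolysis might shift amino acid pools enough to change how Aly2 is modified and how long it lasts. That mechanism is only a possibility, but it could give exactly your blot, and it would make a search for the delivery route fruitless.

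The experiment to request is therefore live imaging of sit4Δ and sit4Δ pep4Δ cells with a vacuolar stain, beside wild type and pep4Δ, measuring luminal and cytoplasmic GFP separately. My tentative bet is that the restored signal will be cytoplasmic, with neither strain accumulating vacuolar GFP. Abundance alone cannot predict that, but I am confident that location is the thing to settle first.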